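A difference that matters only under challenge disappears from a test that removes the challenge. Engineered mammary cells given continuous growth supplements can form colonies in soft agar whether or not they retain the growth restraint p53. Withholding supplements for three days exposes the difference, possibly by creating the stress to which p53 responds.

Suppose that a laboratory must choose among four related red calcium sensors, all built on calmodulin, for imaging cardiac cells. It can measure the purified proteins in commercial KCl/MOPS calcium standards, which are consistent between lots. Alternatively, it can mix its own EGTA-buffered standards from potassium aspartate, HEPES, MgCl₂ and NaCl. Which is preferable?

The commercial standards resemble the generous medium, because they shelter the candidates, here from cytosolic magnesium. A sensor that tolerates this ion could look no better than one that does not, and be rejected. In this case, however, restoring the challenge means adding an ingredient.

Among the green GCaMP sensors, millimolar Mg²⁺ can increase calcium-free fluorescence severalfold with no change at saturation, and even point mutants differ widely in susceptibility. Sharing calmodulin makes the red sensors suspect, but each needs testing.

The laboratory should therefore mix its own standards at cytosolic pH, with 1 mM free Mg²⁺ after allowing for EGTA binding, plus a magnesium-free set to reveal any effect. It should rank equal concentrations of the sensors by their saturated-to-calcium-free ratios with magnesium, then compare the leaders in cardiac cells.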